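Slowness and failure look the same until you have waited long enough, and most protocols wait only as long as their quick cases need. Consider bacteria burdened by making excess fatty acids. Some strains go on producing new colonies for days, probably as damaged cells recover, so the overnight count that serves for healthy cultures undercounts their survivors.

Or consider mice lifted by the tail. Those with severe nerve disease pull their hindlimbs together at once, so the test lasts seconds. Mildly affected animals may do so only after minutes, perhaps as they tire, and are passed as normal. The biology differs, but both observers stop too soon.

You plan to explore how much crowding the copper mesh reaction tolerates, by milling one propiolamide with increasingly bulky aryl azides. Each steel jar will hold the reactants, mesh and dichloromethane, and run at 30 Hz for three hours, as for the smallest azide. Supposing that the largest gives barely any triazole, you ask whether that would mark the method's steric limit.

Your easiest substrate is setting the deadline for your hardest, which leaves a late response no chance to register. The smallest azide is your healthy culture, and the largest may be the colony that hasn't yet appeared, or the mouse put down before its legs close. You could report a low three-hour yield, but calling it a limit risks drawing the method's scope too narrowly.

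Those examples suggest only waiting, and I would also change your mixture. Sodium ascorbate seems redundant beside metallic copper, yet it can treble the early yield of a bulky pair, and nobody has established why. With eight hours as well, a yield near 10% can become one near 80%, although the evidence covers few substrates. Before declaring any azide too large, repeat it with one equivalent of ascorbate and mesh at eight times the alkyne's mass, beside a jar without ascorbate. Take quantitative NMR readings at three, six and eight hours, and keep going for as long as product accumulates.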